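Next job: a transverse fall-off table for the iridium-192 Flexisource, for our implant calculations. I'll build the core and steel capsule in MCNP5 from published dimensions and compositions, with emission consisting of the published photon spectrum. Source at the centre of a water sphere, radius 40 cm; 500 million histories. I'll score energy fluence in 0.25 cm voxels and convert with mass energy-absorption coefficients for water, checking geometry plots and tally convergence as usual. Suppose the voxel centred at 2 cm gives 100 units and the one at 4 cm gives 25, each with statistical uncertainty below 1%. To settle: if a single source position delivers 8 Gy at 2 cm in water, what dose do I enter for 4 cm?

I'll start with what the core and capsule do besides holding the activity. They absorb and scatter photons, which the model already includes, but they also stop beta particles and conversion electrons, which a photon-only source omits. Any electrons that escape travel only a few millimetres in water. Their bremsstrahlung reaches farther, but it is a small addition at both distances and should almost entirely cancel in the ratio.

The water also scatters and softens the spectrum, so I need the conversion coefficients applied by photon energy, as is standard. That gives collision kerma, which is effectively absorbed dose at 2 and 4 cm because secondary electron ranges are short. A sphere of radius 40 cm provides full backscatter at both points.

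Could the voxels distort the answer by averaging across the gradient? For a cube in an inverse-square field, the fractional bias is roughly the side squared divided by twelve times the distance squared. With 0.25 cm voxels, I get about 0.13% at 2 cm and 0.03% at 4 cm. I would need a difference of a few percent to worry, and this is far smaller.

Finally, a ratio of exactly one quarter might make me wonder whether the water is doing anything at all. For iridium-192, though, scatter build-up very nearly compensates for attenuation over the first several centimetres, leaving the radial dose function almost flat. The active core is only about 3.5 mm long, so it is also nearly a point source at these distances. Inverse-square fall-off is what I should expect.

I would enter 8 Gy × 25/100, which is 2.0 Gy at 4 cm, on the transverse axis in water for the same dwell time.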